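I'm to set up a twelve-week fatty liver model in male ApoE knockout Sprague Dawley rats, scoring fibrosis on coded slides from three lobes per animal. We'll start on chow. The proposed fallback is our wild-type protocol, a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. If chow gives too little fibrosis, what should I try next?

Missing patchy fibrosis would be the obvious worry, but sampling three lobes covers that reasonably well. What bothers me is borrowing a dose from animals whose disposal machinery is intact. A dose is tolerable partly because the body keeps up with it, and without that capacity it may damage a quite different organ first.

My rats lack a protein needed to clear lipoprotein remnants. While I waited for liver scarring, the fallback could flood their circulation with fat and cost me every animal. It can kill a whole knockout cohort in under two weeks, apparently by pulmonary edema, while wild-types carry on for months. Overload is probably why. The deaths are sudden, so neither weights nor liver tests would reliably warn me.

Findings vary among labs, which means I must check our line. I'll try a cholate-free Western diet in a few knockouts for at least four weeks, with the rest on chow. I'll look at breathing and activity morning and evening, and measure lipids at baseline, day five and weekly. A continuing steep rise ends the feeding, and labored breathing means euthanasia. Any casualty gets a prompt necropsy with Oil Red O on frozen sections, and edema or emboli will rule the diet out.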